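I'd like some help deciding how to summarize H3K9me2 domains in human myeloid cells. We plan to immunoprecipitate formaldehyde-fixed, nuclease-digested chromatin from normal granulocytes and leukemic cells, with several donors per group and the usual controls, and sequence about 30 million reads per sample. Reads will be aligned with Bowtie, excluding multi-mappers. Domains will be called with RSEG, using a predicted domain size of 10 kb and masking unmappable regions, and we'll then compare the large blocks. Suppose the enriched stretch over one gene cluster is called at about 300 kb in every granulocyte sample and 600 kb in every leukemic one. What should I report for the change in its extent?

Let's draw the two calls, 300 kb and 600 kb, and ask what besides methylation could supply the extra length. We gave RSEG a predicted size of 10 kb, so could it be handing our assumption back? That value initializes a hidden Markov model whose segmentation is then driven by the reads. It can influence whether short gaps are bridged and where weak edges fall, and using the same setting in both groups doesn't guarantee cancellation if their noise differs. But our domains are 30 and 60 times that size. At 30 million reads, we have very roughly 100 reads per 10 kb before filtering, so the extra stretch is judged on thousands of reads. We might expect edges to move by a few bins or tens of kilobases, well short of a reproducible 300 kb.

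Next we consider the repeats in a gene cluster. Discarding multi-mappers leaves holes, but both groups share the same reference and mask. A hole could blur a boundary or join two neighbouring blocks, although it would have to occupy much of the added stretch to account for the doubling. We can see that directly on the coverage tracks.

What doesn't automatically cancel is enrichment efficiency, since granulocyte and leukemic chromatin may digest and precipitate differently. A weak shoulder could pass the threshold in just one group. However, we would then expect edges to wander with sample quality and domains to broaden generally. The same two extents in every donor favour a real boundary difference.

So we report that the H3K9me2-enriched domain is about twice as long in leukemic cells as in granulocytes, extending from roughly 300 to 600 kb, a difference of about 300 kb. We give the boundary coordinates per donor, the additional genes covered and the RSEG settings, with the tracks alongside.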